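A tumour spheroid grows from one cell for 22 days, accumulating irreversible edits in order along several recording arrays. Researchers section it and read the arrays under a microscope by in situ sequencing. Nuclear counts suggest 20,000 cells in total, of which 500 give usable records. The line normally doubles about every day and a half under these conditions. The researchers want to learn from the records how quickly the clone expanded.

**Question 1. A student proposes building a UPGMA tree, keeping its shape, and dating it with a mechanistic editing model. What could go wrong?**

The growth estimate could more than double. Whatever instrument reads the arrays, an ancestor can possess only the initial edits that all its descendants share. Misgrouped cells make ancestors look almost blank, and a model forbidden to regroup them places those divisions very early, mimicking rapid expansion. That mechanism is plausible but unproven. Dating a fixed shape may be sound if the genealogy is known independently, as from live tracking.

**Question 2. How should the tree and growth rate be obtained?**

Infer shape and timing in one analysis, such as SciPhy in BEAST 2. Specify a 22-day origin, an editing rate for each array and unequal insertion probabilities. About a fortnight is needed per run at 1,000 cells, and fewer randomly selected cells should be quicker but less precise.

Failing that, compute order-aware distances, build UPGMA, and multiply each branch by 22 over the root height. Fit a birth-death-sampling model with the resulting dates held still. These dates may be early, the interval neglects tree uncertainty, and saturation or variable editing can spoil the scaling.

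Report net growth r, birth minus death, with its interval. It is identifiable even though the three underlying parameters are not.

**Question 3. Should sampling be set to 500/20,000, and how is the result checked?**

Use 0.025 only for a comparison run, because imposing it can bias r. Readable cells may be an uneven sample, so estimate an effective fraction. Then compare exp(22r) with 20,000 and ln(2)/r with a day and a half. Apply both tests to time-varying models too, which can reach the right total through impossible early growth. The supporting evidence is sparse, and errors in spheroids could differ in size or direction.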